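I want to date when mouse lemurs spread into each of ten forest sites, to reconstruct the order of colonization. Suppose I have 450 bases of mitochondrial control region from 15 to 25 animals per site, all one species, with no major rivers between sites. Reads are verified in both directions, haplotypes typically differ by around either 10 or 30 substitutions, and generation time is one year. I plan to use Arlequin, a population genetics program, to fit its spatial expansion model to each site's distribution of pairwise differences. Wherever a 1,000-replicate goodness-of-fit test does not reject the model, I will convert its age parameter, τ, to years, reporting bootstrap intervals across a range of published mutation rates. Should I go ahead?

Sequencing errors would inflate pairwise differences, but reads verified in both directions should contribute almost nothing beside 10 or 30 substitutions. Mutation rate uncertainty and repeated hits in the control region matter more for absolute dates. Still, a shared rate rescales every site together, and saturation mostly compresses older values, so neither would by itself scramble the order.

What event does τ date, though? It equals twice the mutation rate per sequence times the elapsed generations. Taking an illustrative rate of 10 percent per lineage per million years, 450 bases accumulate 0.000045 substitutions annually. Ten differences then correspond to about 110,000 years, and thirty to about 330,000. Those are times back to common ancestors, who could have lived anywhere. A forest settled 5,000 years ago by females carrying both divergent lineages would show those same differences from its first day, and would have added only about half a substitution per pair since.

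The spatial model does not get around this. It treats each site as one population exchanging migrants with many others after a single expansion. Tracing backward, two lineages either meet locally and recently, or leave the site and meet around the start of that expansion. So τ describes the shared expansion, and there is no parameter for local arrival. Without major rivers, continued exchange is plausible, and the two peaks suggest old lineages mixed within sites. Estimates could then jump between roughly 10 and 30 according to which lineages happened to be caught.

Would the fit test protect against that? With one locus and 15 to 25 animals it has little power, and even a perfect fit would not change what τ means. Bootstrap intervals would only surround the wrong quantity.

I would not go ahead, and I am very sure these dates cannot establish colonization order. Use the sequences to describe regional lineage history and haplotype sharing among forests, leaving arrival dates out of the conclusions.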